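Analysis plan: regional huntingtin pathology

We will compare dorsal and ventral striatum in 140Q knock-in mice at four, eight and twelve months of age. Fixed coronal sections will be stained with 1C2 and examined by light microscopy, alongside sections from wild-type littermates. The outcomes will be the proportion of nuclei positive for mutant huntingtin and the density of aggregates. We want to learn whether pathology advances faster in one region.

Antibody choice. Detection with 1C2 becomes a concern when soluble exon 1-sized huntingtin is sought by direct western blot. In truncated 140Q brain lysates it can miss a fragment that mEM48 detects, although laboratories differ and such blots need checking against wild-type and repeat-matched exon 1 controls. Every outcome here comes from tissue sections, in which the two antibodies stain comparably. No change of antibody is needed.

Scoring. Each staining batch will contain all ages and both genotypes, with identical antigen retrieval and development. Wild-type sections will set the background threshold. An observer unaware of age and genotype will count positive nuclei, total counterstained nuclei and aggregates in systematically sampled fields at matched anatomical levels.

Statistics. Fields will be averaged to give one value per region per mouse for each outcome. A mixed model will include age, region and their interaction, with mouse as a random effect. The interaction will test whether the regions change at different rates. All sections will be stained with 1C2 as proposed.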